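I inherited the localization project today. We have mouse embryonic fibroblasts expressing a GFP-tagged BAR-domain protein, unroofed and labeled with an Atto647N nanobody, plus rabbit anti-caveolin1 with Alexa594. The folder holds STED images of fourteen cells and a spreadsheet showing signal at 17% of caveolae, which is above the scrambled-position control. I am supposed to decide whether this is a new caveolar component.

Above all, I need clathrin visible in the same sheets as the other two labels. Caveolae frequently sit against clathrin lattices, and at our resolution a protein on the lattice rim would spill onto them. Scrambling positions breaks up those pairs, so beating that control cannot tell me which structure holds the protein. A uniform membrane marker would be no better. Our 17% could arise either way.

I'll prepare fresh coverslips, adding mouse anti-clathrin heavy chain with Alexa488, depleted at 592 nm. Sister coverslips will get cavin1 as my caveolar standard and dynamin2 as my clathrin-associated standard.

An average would dilute a real subset, so every caveola gets its own yes or no for above-background signal within about 75 nm of its center. I'll score the lattices and their rims too. Then I'll sort caveolae by distance from clathrin edges, trying 100, 125, and 150 nm because this safeguard rests on reasoning alone.

If isolated caveolae keep the signal, above chance and dynamin2, I'll call it caveolar and confirm with an antibody against the endogenous protein. Otherwise it stays unproven.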